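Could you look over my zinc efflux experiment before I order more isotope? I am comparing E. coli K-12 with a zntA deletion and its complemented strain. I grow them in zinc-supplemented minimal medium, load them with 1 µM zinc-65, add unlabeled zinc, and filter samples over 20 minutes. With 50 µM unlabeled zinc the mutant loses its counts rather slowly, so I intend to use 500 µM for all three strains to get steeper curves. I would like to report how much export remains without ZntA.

Hold off on 500 µM, because your chase is also a zinc dose. If influx outruns the mutant's remaining exporters, the surplus can inhibit the cells and dilute the internal tracer. A tenfold stronger chase can then give you a flatter curve.

1. Measure each strain's half-inhibitory concentration for growth (IC50) in your medium. Deleting exporters can lower it over a hundredfold, so the parent is no guide. Start near a tenth of the lowest IC50, keeping a large excess over the tracer. Even 50 µM may be too much.

2. Estimate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. If much continues, you are measuring a net rate. Run a parallel chase with 100 µM EDTA to suppress uptake without adding zinc, although starved cells may show no gain.

3. Measure total cellular zinc by ICP-MS before and after every chase. This is essential, because counts cannot reveal unlabeled zinc piling up. Parallel cells loaded with enriched zinc-67 give both total metal and retained label.

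4. Fit C(t) = C0 × exp(−kt) and take k × C0 as the initial rate. Also compare k and the fraction retained, alongside an unchased control, since a fitted C0 above the measured load inflates the rate.

5. Try several doses. If label loss slows while total zinc soars, treat that dose as overload and go lower. Do not report that total export fell, because tracer flux equals total flux times the labeled fraction of the exportable pool.

The evidence for this slowdown is narrow, comes mainly from radiotracer in zinc-replete cells, and does not separate inhibition, dilution and surface binding. Strains with ample export may not show it, so let your dose series decide.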